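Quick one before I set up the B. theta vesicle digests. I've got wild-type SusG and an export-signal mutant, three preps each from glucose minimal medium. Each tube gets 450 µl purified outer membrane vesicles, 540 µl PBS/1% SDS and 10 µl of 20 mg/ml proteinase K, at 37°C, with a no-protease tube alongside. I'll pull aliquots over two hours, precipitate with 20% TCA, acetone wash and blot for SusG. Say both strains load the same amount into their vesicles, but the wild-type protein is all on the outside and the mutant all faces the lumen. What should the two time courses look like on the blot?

The comparison depends on the vesicle membrane keeping proteinase K away from the lumen, so I worked backwards from a blot that wrongly puts the mutant on the surface. The no-protease tubes would show steady bands and equal loading, but they can't reveal an opened vesicle, because TCA brings down SusG whether it is enclosed or dissolved.

A few vesicles could be damaged during purification, but that would normally cost you only part of the protected signal. Your buffer matters much more. Adding 540 µl of 1% SDS to a 1 ml reaction gives 0.54%, or about 19 mM, well above its critical micelle concentration in PBS. Outer membranes tolerate detergent on intact cells fairly well, but purified vesicles are very unlikely to stay sealed at this concentration and 37°C. Proteinase K, here at 0.2 mg/ml, works well in SDS, which also tends to make its substrates easier to cut. You have effectively set up the lysis control in every tube.

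I therefore expect the two time courses to look essentially the same. Full-length SusG should fade in both strains, probably within the early time points, perhaps through some transient fragments, while the no-protease bands persist. The mutant would look surface exposed even though all of it faced the lumen.

Replace the PBS/SDS with plain PBS for the main digest, and keep a parallel SDS tube to show that both proteins are digestible once accessible. Stop each aliquot with PMSF before the TCA so that residual protease can't act in sample buffer, and blot for a known luminal protein if you have an antibody. Then the wild-type band should decline while the mutant band holds for the two hours, disappearing only with detergent.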